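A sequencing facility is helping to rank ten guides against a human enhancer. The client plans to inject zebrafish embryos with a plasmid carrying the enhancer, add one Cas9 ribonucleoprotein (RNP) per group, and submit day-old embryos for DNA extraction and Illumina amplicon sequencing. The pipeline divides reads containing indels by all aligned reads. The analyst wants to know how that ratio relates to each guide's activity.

The target is on an injected plasmid, so its copies need not be in nuclei, where most cutting and repair happen.

Suppose an embryo contains N amplifiable nuclear copies, of which a fraction e is edited, and C cytoplasmic copies, which apparently stay largely intact. PCR samples both, giving:

Observed editing = eN/(N + C) = f × e, where f = N/(N + C).

Deeper sequencing only measures this diluted product more precisely. Because f is unknown and may vary between injections, you cannot divide it out. Instead, push it toward one by isolating nuclei, and raise e by doubling the RNP dose used for genomic targets.

Deliver 10 pg of plasmid to the one-cell cytoplasm and, separately to avoid cutting in the needle, about 3 fmol of RNP to the yolk. At 24 hours, dechorionate 20 embryos. Working ice-cold, give them three 1 mL washes in 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6.

To reduce C, grind them with a micropestle in 20 µL of that buffer and centrifuge (10,000 × g, 8 minutes, 4°C), reserving the supernatant. Then perform two rounds of resuspending the pellet in 200 µL of buffer, underlaying 200 µL of 1 M sucrose in PBS, and centrifuging (5,000 × g, 8 minutes, 4°C).

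To release N, make the pellet up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Digest for 2–3 hours at 55°C with occasional mixing, then heat for 10 minutes at 95°C. Use 3 µL per 30 µL PCR, with backbone-specific primers spaced to suit your reads.

The model has little direct support, but predicts less editing in the supernatant, which you can test. Also clone a proven zebrafish target, whose editing should approach that of its chromosomal counterpart. Report relative activities at equal, nonsaturating doses.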